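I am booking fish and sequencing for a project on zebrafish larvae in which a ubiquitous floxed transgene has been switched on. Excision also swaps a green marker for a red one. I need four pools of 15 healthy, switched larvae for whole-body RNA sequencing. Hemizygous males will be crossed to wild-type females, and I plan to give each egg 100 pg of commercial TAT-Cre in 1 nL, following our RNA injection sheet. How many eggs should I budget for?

Budget 240 injected eggs, but change the dose first, because at 100 pg you should expect no usable larvae. Your sheet assumes RNA, which is translated over and over. Protein gets no such amplification, and you need about 1 ng.

Check the stock's mass concentration, dilute it to 1 µg/µL in ultrapure water on ice that morning, and put 1 nL into the cell of each zygote. Do not compromise at 0.5 ng. That produces mostly mosaics, whose unswitched cells would dilute your expression differences. Err towards 2 ng instead, as the known heavy losses come at around 10 ng.

Carriers needed equal larvae wanted ÷ (healthy fraction × fully converted fraction). That product is about two thirds at 1 ng, so 60 larvae require about 90 carriers. Allow 120, then double it because only half your eggs are carriers. Collect extra for uninjected and mock-injected controls.

At four days, pool only evenly red larvae lacking green. These expectations come from one lot and one reporter, so test 0.5, 1, 2 and 5 ng before fixing the sequencing date.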